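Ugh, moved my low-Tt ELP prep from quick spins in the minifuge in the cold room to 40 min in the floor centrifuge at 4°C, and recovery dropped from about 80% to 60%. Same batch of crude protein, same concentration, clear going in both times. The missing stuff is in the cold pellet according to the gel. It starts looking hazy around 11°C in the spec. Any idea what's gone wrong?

The longer spin is the likeliest cause. A low-Tt ELP can start forming small aggregates several degrees below visible haze, so yours may already contain some at 4°C while looking clear. A quick spin leaves most of them in the supernatant, whereas 40 minutes probably gives them time to pellet, along with any ELP stuck to fine debris.

For the next prep, use the shortest cold spin that clears the contaminants, starting with 2 minutes at 10,000 to 15,000 g. The best time depends on the protein and rotor, so spin aliquots for 2, 5, 10 and 40 minutes and run both fractions on a gel. Compare purity as well as recovery.

Warming may be adding to the loss, since the 4°C on the display is not the temperature inside the tube. A big rotor that went in at room temperature takes a long time to cool, and even a cold one can warm over 40 minutes at speed. Repeat the run with tubes of chilled buffer and measure them the moment it stops. Even a few degrees of warming is suspect, as the spec reports its holder temperature and a more concentrated sample transitions lower than a diluted one.

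Leave the rotor in the cold room overnight, precool the chamber and move the supernatant onto ice immediately. If short spins still lose too much, give the crude protein longer to dissolve, ideally overnight in the cold, and dilute two- or threefold with cold water, because lowering both protein and salt raises the transition temperature. A slight dilution or setting the chamber to 2°C may make little difference on its own.

Keep the pellets either way. Resuspend them in ice-cold water for an hour or two and give them a quick minifuge spin. Protein that simply transitioned should dissolve readily and can be pooled with the rest. If the floor machine cannot hold temperature or manage a short run, go back to short spins in the cold room, or use it only for a brief first pass to remove the bulk debris.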